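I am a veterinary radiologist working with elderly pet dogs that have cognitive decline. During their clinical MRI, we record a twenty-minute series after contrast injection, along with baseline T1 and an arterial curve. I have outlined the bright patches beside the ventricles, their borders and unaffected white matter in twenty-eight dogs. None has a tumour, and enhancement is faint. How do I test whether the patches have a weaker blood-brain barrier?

Faint, slow enhancement suits Patlak analysis, but a paired test of its slopes will not answer your question. The slope, PS, depends on how much vessel wall is present as well as how easily contrast crosses it.

Begin by excluding ventricular fluid from your outlines, for example wherever fluid probability exceeds 0.05. Make one mean concentration curve per region per dog. Plot tissue concentration divided by plasma concentration against the running integral of plasma concentration divided by plasma concentration. The slope is PS, and the intercept is fractional plasma volume, vp.

Summarise both by region. Human findings are mixed on whether lesions and their borders have more or less plasma, so let your dogs show you the direction. On a scatterplot of PS against vp, confirm that the regions overlap and follow similar straight lines.

The central step is to fit this pair of models:

`mmrm(PS ~ region + us(region | dog), data = d)`

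`mmrm(PS ~ region + vp + us(region | dog), data = d)`

Publish their contrasts side by side with confidence intervals, together with the vp values and coefficient. The first tells you whether a given volume of patch leaks more. An increase remaining in the second supports a weaker barrier, although it cannot prove one. Losing the increase does not show that the barrier is sound. A patch may have sparse, dilated vessels with plenty of plasma but little wall, in which case adjustment overcorrects. Estimating permeability would take a separate surface measurement.

Finally, see whether the answer holds when you include age, sex and vascular risks such as hypertension, and when you split vp into each dog's mean and regional departures from it. Both parameters can climb near the ventricles, so form three equal-volume bands of unaffected white matter using the distance ratio d_cortex / (d_cortex + d_ventricle), and match patches by depth. Repeat with extended Tofts to see whether the link between PS and vp depends on the fitting.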